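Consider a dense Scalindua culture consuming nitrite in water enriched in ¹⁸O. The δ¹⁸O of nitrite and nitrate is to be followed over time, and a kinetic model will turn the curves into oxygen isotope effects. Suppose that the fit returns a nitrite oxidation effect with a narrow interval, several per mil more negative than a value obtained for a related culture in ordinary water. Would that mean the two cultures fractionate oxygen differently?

The two values come from different waters, and that alone could produce the gap.

Nitrite δ¹⁸O changes approximately as

dδ/dt = k(δeq − δ) + reduction term + oxidation term,

where k is the exchange rate and δeq is the value at equilibrium with water. An error Δk leaves a mismatch of Δk(δeq − δ). Heavier water enlarges that mismatch, and the fit can absorb it into isotope effects that should be constant. Underestimated exchange is probably why the fitted reduction effect rises with the label in these cultures.

The fitted oxidation effect falls, by about 8‰ over roughly 120‰, for reasons still unknown. Since the nitrate term is E = ⅔ × oxidation effect + ⅓ × water-incorporation effect, it inherits that drift.

One water gives one point on the trend, however narrow its interval. To see the slope, split the biomass across four graded waters in triplicate, fit each bottle with exchange, and plot estimates against water δ¹⁸O. This detects drift without correcting it. Pool only precise, concordant estimates that go beyond their priors. Otherwise report them by water, and claim a difference between cultures only if it survives the full range.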